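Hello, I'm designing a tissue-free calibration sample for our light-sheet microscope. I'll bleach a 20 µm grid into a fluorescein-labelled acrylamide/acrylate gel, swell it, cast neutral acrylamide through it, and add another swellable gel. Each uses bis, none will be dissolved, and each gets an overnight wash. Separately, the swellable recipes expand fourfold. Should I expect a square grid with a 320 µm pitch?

That prediction treats networks grown through each other as merely interlaced. However, a network often retains some of the chemical handles used to assemble it. Chains growing nearby can take hold of them, and the combined material needn't swell as its components would suggest.

Your handles are the free vinyl ends of incompletely reacted bis. They belong to the gel, so they will still be there after an overnight wash, and they don't depend on tissue being present. Bonding through them probably restricts swelling. I'd suspect a pitch below 320 µm, perhaps varying across the field, which you might then blame on the microscope. For this material, the size of the effect can only be measured.

I would remove the vinyl groups' reactivity before each further casting. Soak the first gel, and later the neutral one, in 0.2% APS plus 0.2% TEMED in water with no monomer, for 2.5 hours at 37 °C with gentle mixing. Follow each soak with half an hour in water at 37 °C and another at room temperature. Test a scrap first, since radicals may fade your fluorescein. Then measure treated and untreated grids at every stage on an independently calibrated microscope. If the ties matter, the treated grid should finish larger or more regular.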